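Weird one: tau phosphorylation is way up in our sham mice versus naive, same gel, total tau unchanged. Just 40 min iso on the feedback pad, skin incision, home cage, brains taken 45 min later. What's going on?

Most likely they got cold after coming off the pad. Mice can cool quickly in a room-temperature cage after isoflurane, even while walking around, and a drop of just a degree or two raises tau phosphorylation, largely by inhibiting PP2A. It happens within minutes at many epitopes and leaves total tau unchanged.

Anesthesia itself and surgical stress can also contribute. So can harvest differences, since terminal anesthesia can raise phosphorylation and slow dissection lets it fall.

Take rectal temperatures in your next few shams at the end of surgery, every 15 minutes afterward and at harvest. Then compare naive mice, your usual shams and shams recovered in a chamber at about 30 to 32°C, adjusted to keep their core near 37°C. Four or five per group should reveal an effect this large. Interleave the groups, kill them the same way, and freeze tissue promptly for lysis with phosphatase inhibitors.

If warming removes the increase, make it standard for every group. If it doesn't, add an isoflurane-only group to separate anesthetic from incision, and consider harvesting at 24 hours if your question allows. Either way, keep time-matched shams as your comparator and record their temperatures, because your experimental mice may cool by a different amount.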